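Skimming a recording of the chloride channel mutant Y512A, I would assign every brief interruption in current to its fast gate, since its slow gate is supposedly held open. I would be wrong. The slow gate still closes frequently, and its shorter closures masquerade as fast ones.

I'd make the same mistake with fibroblasts immortalised by large T, a protein that inhibits the damage regulator p53. Under sustained, severe damage they still turn on p53's targets, probably because inhibition is incomplete. In each case, a process written off as gone contributes to the measurement.

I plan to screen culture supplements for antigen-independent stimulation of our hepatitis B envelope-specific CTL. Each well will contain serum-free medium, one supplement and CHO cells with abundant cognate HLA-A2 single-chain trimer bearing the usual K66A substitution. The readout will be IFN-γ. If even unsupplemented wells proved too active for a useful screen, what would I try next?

Here too I am assigning everything I see to one process because another has nominally been disabled. If it is merely dampened, its output gets the wrong label. Antigen recognition is my slow gate, and dense trimer is my severe damage, probably pushing an impaired interaction past the threshold. I might discard healthy CTL as spontaneously active, or call a supplement antigen-independent when it just improves antigen sensitivity.

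Channel recordings can be largely cleaned by excluding long closures, but IFN-γ looks the same whatever induced it. I need a different ligand.

K66A doesn't abolish recognition by this line, and nor do R65A or Q155K. K66A can also reduce surface display, possibly by loosening the tethered peptide's binding. V152E does abolish it, and silences an unrelated receptor as well. I'll make that trimer and pick high expressers comparable to wild type. Screening resumes only if three-hour CD107a, IFN-γ and TNF responses are indistinguishable from those to untransfected CHO.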